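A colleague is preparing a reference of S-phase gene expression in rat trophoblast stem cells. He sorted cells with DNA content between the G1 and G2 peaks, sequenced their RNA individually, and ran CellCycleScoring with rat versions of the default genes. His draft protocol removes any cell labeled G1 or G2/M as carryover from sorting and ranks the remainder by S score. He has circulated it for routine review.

The filter should be removed. A G1 label means only that both scores were negative. One might expect this in a quarter of pure S-phase cells, but control genes are matched only coarsely, and the scores need not center on zero. In mouse embryonic stem cells, most replicating cells can receive that label, while late-S cells can be called G2/M. His reference could end up representing little beyond early S.

The suspected cause is a mismatch with the human tumors behind the markers, which rat gene names would not repair. Evidence is too narrow to predict the loss in trophoblast cells, but he can check the labels against DNA content if the sorter recorded it.

The ranking should rest on markers derived against replication in his own line, since panels carry over poorly. He should collect fresh cells throughout S, plus G1 controls, and lyse each with carboxylic acid magnetic beads. The supernatant goes to full-length RNA-seq. DNA from the retained chromatin is amplified and sequenced to roughly four million reads per cell.

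Next, he should count reads in 40–80 kb bins, widened for sparse coverage, correct them against the G1 controls, and identify replicated bins with a two-state hidden Markov model. After X, abnormal chromosomes and blacklisted regions are removed, each cell's score is 100 × replicated bins / analyzed bins. Only cells at 10–90% should remain, because the extremes are hard to tell apart.

He should then model each gene's log expression against that score with a generalized additive model. Markers must pass a false discovery rate of 0.01–0.05 and reach 1 TPM in at least 20% of cells. A diffusion map built from them should follow the replication score, and Plk1 should rise along the trajectory in independent data from the same cell type. The finished reference should state that it orders cells within S and is not validated for classifying other phases.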